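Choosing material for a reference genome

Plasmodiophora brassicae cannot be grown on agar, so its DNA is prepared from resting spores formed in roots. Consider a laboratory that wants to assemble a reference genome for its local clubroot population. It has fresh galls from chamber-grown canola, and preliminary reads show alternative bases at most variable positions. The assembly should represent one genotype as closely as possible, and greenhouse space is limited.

The efficient starting point is a single spore-filled plant cell. Free it by enzymatic digestion, confirm that it is unbroken, wash off external spores, and inoculate susceptible seedlings with everything inside. Infection usually follows, whereas single-spore inoculations seldom succeed. Despite the thousands of founding spores, little of the gall's diversity normally carries through. Before assembly, sequence parent and isolate to about 40× under identical filters that preserve mixed calls, and require that mixed SNPs divided by all called SNPs be about 1% or less. Describe such material as nearly pure, because rare genotypes may go undetected.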